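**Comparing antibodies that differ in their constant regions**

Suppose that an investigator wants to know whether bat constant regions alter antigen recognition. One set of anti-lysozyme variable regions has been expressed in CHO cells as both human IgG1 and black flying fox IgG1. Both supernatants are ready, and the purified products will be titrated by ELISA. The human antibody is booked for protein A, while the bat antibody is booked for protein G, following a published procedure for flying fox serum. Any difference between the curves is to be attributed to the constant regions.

This plan changes the purification along with the antibody. Protein G typically requires elution near pH 2.7, against 3.0 for protein A, so a difference in binding could reflect handling. The complication is avoidable, because recombinant black flying fox IgG1 purifies on protein A too. A preference observed in serum, which may contain several subclasses, need not apply to a single cloned one.

1. Establish the construct's subclass, and ask whether each binding claim concerns that subclass or whole serum. Here, choose protein A for both antibodies, using separate columns.
2. If an untested Fc is added to the comparison, align it with human IgG1 and inspect the protein A and G contact residues at the CH2–CH3 junction. Try a resin whose footprint is largely conserved, even if a few positions differ.
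3. Apply clarified supernatant and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise both products promptly and transfer them into PBS.
4. Examine load, flow-through and eluate for heavy chain, since surplus light chain can give a false impression of loss. Do not assume equal recoveries. Move to protein G only if substantial intact antibody is unbound below column capacity.
5. Look for reduced bands near 50 and 25 kDa and matching size-exclusion peaks. The bat heavy chain may look slightly larger than the human one, and its light chain slightly smaller.
6. Verify that the secondary antibody recognises the bat construct, then titrate equal concentrations against lysozyme.

Even with matched purification, the bat curve may have a somewhat lower plateau and weaker apparent affinity. Different secondaries could account for this, so it does not by itself show damage or a constant-region effect. Functional evidence for bat IgG1 is limited, and the comparison should be repeated with independent preparations.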